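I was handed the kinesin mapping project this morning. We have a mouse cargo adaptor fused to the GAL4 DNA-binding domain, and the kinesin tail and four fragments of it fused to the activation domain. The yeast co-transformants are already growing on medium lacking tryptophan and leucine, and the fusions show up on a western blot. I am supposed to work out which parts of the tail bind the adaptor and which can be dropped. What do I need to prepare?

Each entry in my map will come from colonies that took up both plasmids and then did or did not switch on the reporters. Those colonies need not behave alike. A real interaction can show in only about 5–20% of them, and neither my blot nor a strong positive control would warn me.

If a fraction p responds, n colonies all fail with probability (1 − p)^n. At 5%, my usual six streaks would miss binding about three times in four. Pooling would only blur the rare responders into marginal growth. So I need 50–100 separate colonies per pair, scored as a fraction.

I will measure the whole tail first, then size the fragment tests using n ≥ ln(0.05)/ln(1 − p). At p = 0.05, that means 59 colonies for a 95% chance of seeing a responder. Any fragment I might call negative gets 100.

I will patch each colony lightly onto a gridded X-α-Gal plate lacking tryptophan, leucine, histidine and adenine, and onto a plate selecting only for the plasmids. Both empty-vector controls get equal numbers and identical handling, because I need a background rate.

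After three to five days, I will read everything in one sitting and record blue, growing patches over viable colonies. I will compare each pair with its controls by Fisher's exact test and pick more if the count is borderline. An excess that returns in an independent transformation counts as an interaction, even if most patches fail. A zero goes down as "not detected", with a 95% upper bound near 3/n.

Infrequent positives will need a pull-down with bacterially expressed proteins, and I must not read the fractions as affinities. The evidence for such low rates is narrow, so my pair may be easier. If nearly all its colonies respond and the controls are clean, a few will support that positive call.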